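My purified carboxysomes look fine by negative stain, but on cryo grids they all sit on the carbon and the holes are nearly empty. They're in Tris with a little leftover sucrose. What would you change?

I'd switch to holey grids with a 2 nm continuous carbon film. Your carboxysomes already like carbon, and particles this large tolerate the extra background. Glow discharge gently for about 10 seconds, apply 3 µL, and wait 30 to 60 seconds before blotting.

Dialyse out the sucrose too, since it costs contrast, although it probably isn't causing the empty holes.

Check the ice as well. Carboxysomes are around 100 nm or larger and get squeezed out of thin films, so if they crowd the hole edges or appear only in thicker ice, shorten the blot.

If you only have ordinary holey grids, concentrate the sample three to five times and apply it two or three times, blotting in between, to saturate the carbon. Graphene oxide is another good fallback.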